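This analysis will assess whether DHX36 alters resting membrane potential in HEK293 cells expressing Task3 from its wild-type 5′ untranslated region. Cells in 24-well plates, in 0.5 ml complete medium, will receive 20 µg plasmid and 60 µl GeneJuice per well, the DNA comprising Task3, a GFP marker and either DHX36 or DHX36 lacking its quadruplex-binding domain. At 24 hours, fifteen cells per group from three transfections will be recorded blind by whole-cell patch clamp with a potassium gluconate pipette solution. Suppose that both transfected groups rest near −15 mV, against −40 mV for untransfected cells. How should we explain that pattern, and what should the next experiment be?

Task3 is a potassium leak channel, so healthy cells expressing it should rest well below the untransfected −40 mV, moving towards the potassium equilibrium potential of roughly −85 mV. If DHX36 increased its translation, that group should be more negative still. Even complete repression of Task3 should only return cells to about −40 mV. A shift to −15 mV in both groups goes the wrong way and does not depend on the quadruplex-binding domain.

Could the transfection itself be harming the cells? A well of this size normally receives roughly 0.25 to 0.5 µg DNA and 0.75 to 1.5 µl GeneJuice. Our amounts are about 40 to 80 times higher, with reagent making up over a tenth of the volume. Severe toxicity is likely, and surviving cells would have leaky membranes, run-down ion gradients and poor seals, all of which pull the reading towards zero. Although both groups share this damage, it would swamp any difference between them, and blinding cannot recover that.

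We will therefore read the pattern as probable transfection damage, which leaves the role of DHX36 untested. The next experiment will titrate down to about 0.25 to 0.5 µg total DNA with 3 µl reagent per µg, checking viability, seal quality and input resistance. Once GFP-only cells rest near −40 mV and Task3 alone clearly hyperpolarises them, we will repeat the comparison of the two DHX36 constructs at that dose.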